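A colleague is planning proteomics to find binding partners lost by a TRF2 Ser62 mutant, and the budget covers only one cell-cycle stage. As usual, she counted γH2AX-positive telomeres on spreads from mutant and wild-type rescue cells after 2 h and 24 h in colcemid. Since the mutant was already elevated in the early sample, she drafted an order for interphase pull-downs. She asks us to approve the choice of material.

Most people would likewise take the early count as the interphase baseline. That assumes mitotic deprotection keeps its roughly four-hour lag, which Ser62 substitutions appear able to shorten, so she could buy proteomics on the wrong stage.

Before ordering, she should score untreated interphase nuclei from both lines, including knockdown alone to prove that damage is detectable. If mutant nuclei exceed the wild-type rescue, interphase material is justified. If both are equally low, the early foci indicate accelerated mitotic deprotection and favor mitotic extracts. Scoring G2 nuclei would check for a briefly expressed premitotic defect.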